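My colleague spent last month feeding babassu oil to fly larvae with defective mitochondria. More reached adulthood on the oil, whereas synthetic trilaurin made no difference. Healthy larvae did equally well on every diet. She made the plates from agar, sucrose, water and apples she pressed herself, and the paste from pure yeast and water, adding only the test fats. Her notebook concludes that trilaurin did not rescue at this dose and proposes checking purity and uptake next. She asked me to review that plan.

Her plan is sound. When a natural fat rescues mitochondrial mutants and its purified ingredient fails, I look for nipagin in the food or agar. That preservative can harm mitochondria and may conceal a supplement's benefit, so its presence would justify testing mutants and healthy controls with and without it. Her plates and paste contain no preservative, however, which leaves nothing to remove.

She should proceed by verifying the identity and purity of the trilaurin. Next she should test doses below and above the amount of lauric acid supplied by the oil, keeping unsupplemented and oil-fed groups alongside. Healthy larvae should receive each dose to reveal toxicity. Benefit is supplemented survival minus unsupplemented survival, with uncertainty calculated across independent plates.

Measuring lauric acid in larvae after their guts have cleared will help establish uptake, since a high melting point alone does not prove poor delivery. If pure material is absorbed and still fails, she should try it with other components of the oil. Her conclusion, limited to the tested dose, can stand.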